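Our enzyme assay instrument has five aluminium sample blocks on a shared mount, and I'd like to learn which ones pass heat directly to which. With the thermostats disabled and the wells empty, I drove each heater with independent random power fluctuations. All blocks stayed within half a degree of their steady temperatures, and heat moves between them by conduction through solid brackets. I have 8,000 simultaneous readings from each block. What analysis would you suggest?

Over such a small range, conducted heat is proportional to temperature difference. That removes the main worry with autoregressive network measures, which is that even a few nonlinear interactions can generate significant-looking links between many unrelated channels. Your blocks are linearly coupled and randomly driven, so standard partial directed coherence is enough.

Centre the temperature records and model them jointly by autoregression, picking the lag count with the Bayesian information criterion. Convert the fitted matrices A_m to A(f) = I − Σ_m A_m exp(−2πifm/fs), using your reading rate for fs. The score for block j acting on block i is |A_ij(f)|²/Σ_k|A_kj(f)|². Judge its significance against 100 or more copies of the data with independently scrambled phases.

Expect links in both directions, since conduction is reciprocal. A shared mount may also connect many pairs, so a dense result would be believable. Published assessments of such estimators are not uniform, so check your false-positive rate on a simulated set of blocks before deciding where to add insulation.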